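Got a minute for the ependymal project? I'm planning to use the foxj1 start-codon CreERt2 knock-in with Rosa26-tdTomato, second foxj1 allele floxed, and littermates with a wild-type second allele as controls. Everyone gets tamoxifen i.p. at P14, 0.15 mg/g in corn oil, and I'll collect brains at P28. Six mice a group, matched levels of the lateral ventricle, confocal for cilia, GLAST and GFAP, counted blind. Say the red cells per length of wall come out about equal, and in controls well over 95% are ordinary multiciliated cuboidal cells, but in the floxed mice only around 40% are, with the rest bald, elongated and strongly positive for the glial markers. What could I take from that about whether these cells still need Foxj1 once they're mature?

The knock-in takes out one copy of foxj1, so your controls run on one working allele, and the floxed mice lose their last one when you give tamoxifen. By P14 the lateral ventricle's ependyma has largely differentiated and grown its cilia, so you're mainly testing maintenance.

My first thought with bald, GFAP-positive red cells is whether the driver has simply labelled glia that were there anyway, since astrocyte-like stem cells sit in that same wall. But both groups have the same driver, reporter and tamoxifen dose, so the controls tell you how much of that happens, and it's under 5%. That can't supply 60% of the red cells. For stray glia to explain it, they'd have to expand more than tenfold in the floxed mice while labelled ependymal cells disappeared in just the right numbers to keep the density equal. It's much simpler that the same cells stayed in the wall and changed. Matched levels and blind counting in six mice a group make a gap that large convincing, with the mouse as your unit.

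The 40% that still look normal don't undercut this. The reporter and the floxed allele recombine separately, and Rosa26-tdTomato recombines very readily, so some red cells have probably kept their working copy. Others may just be slower to change. I wouldn't read that fraction as a population that can do without Foxj1.

So yes, you could conclude that differentiated ependymal cells still need Foxj1. Remove it at P14 and, within two weeks, more than half of the labelled cells lose their cilia and cuboidal shape and take on a glial-like appearance with strong GLAST and GFAP. Their mature state has to be actively maintained, and Foxj1 is required for that.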